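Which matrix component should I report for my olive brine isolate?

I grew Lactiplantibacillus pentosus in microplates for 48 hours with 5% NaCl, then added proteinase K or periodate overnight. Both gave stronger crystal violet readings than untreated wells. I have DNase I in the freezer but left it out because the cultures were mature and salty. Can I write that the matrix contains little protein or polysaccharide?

No, because darker wells do not show that either target is missing. Your reading reflects both how much material stays attached and how much dye it takes up. Protease and periodate can raise it, perhaps by opening up the layer without releasing the cells.

Run the DNase. Extracellular DNA may hold together even a two-day-old lactic acid bacterial biofilm, and the enzyme can reduce staining in salty spent medium. Support for this pattern is limited, so your isolate needs its own test.

Repeat all three treatments with cell-free blanks and controls containing each reagent's complete buffer. Look for SDS in the protease stock, since it can bind crystal violet. Photograph the wells before dissolving the dye, then calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank).

An R below one with DNase supports a role for DNA. If R is near one, confirm that the enzyme works in your medium. Wherever R exceeds one, count attached cells. Equal or lower counts point to altered dye binding, while higher counts suggest growth or better retention.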